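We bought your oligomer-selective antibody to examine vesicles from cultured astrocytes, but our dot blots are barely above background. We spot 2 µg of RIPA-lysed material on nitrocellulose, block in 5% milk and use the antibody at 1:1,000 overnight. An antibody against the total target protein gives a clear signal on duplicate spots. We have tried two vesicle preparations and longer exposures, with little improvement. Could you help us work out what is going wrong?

My best bet is that RIPA is disrupting the oligomers or masking their epitope, which would spare the total protein signal.

1. Spot equal amounts of one preparation in PBS (intact and freeze-thawed or briefly sonicated) and in RIPA. Opening the vesicles exposes internal cargo.
2. Include known oligomers with and without RIPA, plus monomer. Signal lost only in RIPA implicates the buffer.
3. If the oligomer control is weak even in PBS, compare milk with 3% BSA, keep Tween at 0.01 to 0.05%, try 1:250 and check the secondary.
4. If only the vesicles stay negative, oligomers may be scarce. Build up 5 to 10 µg in repeated small spots, or immunoprecipitate natively and detect with your total antibody. You can also stabilise oligomers before lysis with glutaraldehyde (try 0.005% in PBS, 15 minutes, 37°C, then quench with Tris) and run a total protein western. Look for discrete bands, since even soluble cargo can smear.

If fresh control oligomers never work, send us the blots and lot number.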